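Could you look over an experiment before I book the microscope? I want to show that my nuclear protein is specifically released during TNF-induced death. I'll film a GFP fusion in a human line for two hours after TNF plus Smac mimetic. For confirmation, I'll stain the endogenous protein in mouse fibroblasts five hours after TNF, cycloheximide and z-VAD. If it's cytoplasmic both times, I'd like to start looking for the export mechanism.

Build the experiment around a nuclear paralog, imaged beside your protein under each treatment. Release can be selective in one death setting and include related proteins in another, so your second experiment might resemble the first without confirming it.

1. Pick one cell line and one labeling method. At present, cells, label and timing all change along with the stimulus. Record where both proteins sit at rest.

2. Run vehicle, 30 ng/ml TNF with 10 nM Smac mimetic, and the same TNF dose with 10 µg/ml cycloheximide and 20 µM z-VAD.

3. Image every group at several common times before cells burst, including two hours.

4. If nothing moves, confirm drug activity and extend the imaging. If both proteins move, test an inert nuclear reporter. Its escape would suggest leaky nuclei or failing transport, and its staying put would suggest joint regulation.

5. Wherever yours moves and the paralog stays nuclear, report selectivity against that paralog for those cells and that cocktail. Start your mechanism search there, with individual ingredients, inhibitors and mutants.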